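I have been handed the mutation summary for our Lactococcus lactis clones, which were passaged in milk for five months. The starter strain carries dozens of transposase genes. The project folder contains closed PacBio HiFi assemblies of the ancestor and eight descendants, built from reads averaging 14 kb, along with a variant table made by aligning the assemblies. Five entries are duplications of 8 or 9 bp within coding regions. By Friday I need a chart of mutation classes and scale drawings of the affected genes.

I should count these five as small tandem duplications and draw them at their stated sizes.

Their lengths did make me pause. Many insertion sequences duplicate about that much target DNA when they land, and this strain has plenty of candidates. With short reads, breseq can show such an event simply as "(8 bp)1→2", probably because no read crosses the element and its internal reads map to other copies. If that were my evidence, I would treat the calls as probable element insertions until junction reads or flanking PCR settled them.

My table, however, compares closed assemblies built from 14 kb reads. Those reads cross an element of one or two kilobases with ample unique sequence on either side. An element between the repeats would be in the assembly and would appear as a large insertion. These copies are adjacent, so I have no reason to order primers.

The work is therefore routine.

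1. I will check each entry's coordinates against the ancestral annotation and left-align the indels, so that one change cannot appear under two positions.
2. I will sort the variants into substitutions, small indels, mobile-element insertions and other structural changes, using the assembled sequence. The five duplications go under small indels.
3. I will count each event once, including any that clones share by descent.
4. I will calculate each affected gene's length as its ancestral length plus 8 or 9 bp.
5. I will translate each allele. Eight extra bases shift the frame, so I need to locate the new stop. Nine add three codons, and I will check the junction for a stop without assuming that the protein still works.
6. I will draw the two copies side by side in an enlarged inset, since they would barely show at gene scale, and state in the legend that the structures come from long-read assemblies.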